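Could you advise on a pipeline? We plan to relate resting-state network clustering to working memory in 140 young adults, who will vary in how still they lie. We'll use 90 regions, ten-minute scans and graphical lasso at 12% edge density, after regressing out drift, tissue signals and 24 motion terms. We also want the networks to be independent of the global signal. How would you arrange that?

You have a choice between removing an unwanted signal beforehand and asking a penalised model to account for it. Those sound interchangeable, but a penalty pulls coefficients towards zero, including the ones meant to do the adjusting, so some of the unwanted influence may stay.

Here the tempting shortcut is to make the global signal a 91st node, since partial correlation conditions on every other series. Whether shrinkage is to blame is unsettled, but that node leaves the relationships between motion and graph metrics unchanged. If restless people also score differently, you could mistake movement for a correlate of memory.

Regressing the signal out before fitting does reduce motion dependence. You need that at 12%, because graphical lasso alone is sensitive to motion at about 5–25% density, and largely insensitive only above that. Fit x = a + b·g + e to each regional series, with g as the global signal, and give graphical lasso the residuals e. Keep a version without this step, since it can distort differences between people, and correlate clustering with mean framewise displacement in both.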